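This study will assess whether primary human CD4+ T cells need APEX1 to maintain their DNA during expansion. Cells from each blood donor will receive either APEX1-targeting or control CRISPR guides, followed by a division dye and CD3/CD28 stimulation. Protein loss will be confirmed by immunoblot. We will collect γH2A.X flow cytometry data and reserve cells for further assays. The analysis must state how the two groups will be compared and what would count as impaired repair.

Use abasic sites as the primary damage endpoint, and analyze γH2A.X as replication and repair signaling, provisionally predicting control above knockout. Requiring a rise in γH2A.X could miss a severe defect. Healthy activated T cells already stain strongly, uncut abasic sites leave the backbone intact, and deficient cells may stop cycling or die.

1. Establish the staining range with naive and activated controls.
2. For each donor, calculate edited median intensity divided by control median intensity. The predicted value is below one.
3. Recalculate at equal division number and DNA content. Loss of the difference would suggest that cycling explains it.
4. Quantify lesions in division-sorted cells with an aldehyde-reactive probe.
5. Measure annexin V binding and cleaved caspase-3.

Excess lesions with increased apoptosis will count as impaired repair even if γH2A.X falls.

The predicted direction is borrowed from limited work on mouse lymph node cells, and reports from other laboratories are mixed. It may not carry over to human cultures, so verify it in pilot donors and keep all tests two-sided.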